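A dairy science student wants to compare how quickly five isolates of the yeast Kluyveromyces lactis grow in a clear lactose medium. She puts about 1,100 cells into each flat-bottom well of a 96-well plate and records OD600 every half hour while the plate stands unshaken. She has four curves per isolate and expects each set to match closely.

Does her counting error, 1/√1100 or 3%, guarantee agreement?

No. Sparse yeast settle and build isolated microcolonies. Only some lie under the beam, so equivalent wells read differently.

What should she change?

She should create a continuous lawn by seeding log-phase cells near OD600 0.01, determined by spectrophotometer, in 200 µL without agitation.

How can she tell whether that suits this species?

Those values may not transfer, so she should test several densities in at least four wells apiece, inspect them a day later, and select the lowest with even coverage and matching curves.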